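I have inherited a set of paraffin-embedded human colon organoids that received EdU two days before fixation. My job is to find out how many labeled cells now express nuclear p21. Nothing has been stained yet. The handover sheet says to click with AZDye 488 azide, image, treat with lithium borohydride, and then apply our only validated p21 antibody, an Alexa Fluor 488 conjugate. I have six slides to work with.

Both readouts are green, so I need the erasable one first. The antibody dye should bleach, whereas the clicked dye is likely to outlast even repeated borohydride and masquerade as p21 in exactly the nuclei I care about. I will reverse the sheet's order: stain and image p21, apply 1 mg/mL lithium borohydride for 15 minutes, confirm that green is blank, and then click. Bleaching beforehand does not spoil the reaction. The evidence comes from mouse sections and is only qualitative, so I will bleach and reimage one finished slide to see how organoids behave.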